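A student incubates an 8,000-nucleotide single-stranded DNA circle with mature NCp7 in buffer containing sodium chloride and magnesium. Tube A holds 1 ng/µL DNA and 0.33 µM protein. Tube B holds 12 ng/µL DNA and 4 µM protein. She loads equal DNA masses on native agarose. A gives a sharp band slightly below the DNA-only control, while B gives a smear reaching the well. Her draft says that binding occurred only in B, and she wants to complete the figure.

**Question 1. How do the tubes differ in protein coverage?**

They hardly differ in the protein available per nucleotide. Nucleotide concentration in µM is roughly three times DNA concentration in ng/µL, giving 3 µM in A and 36 µM in B. Dividing by protein concentration gives about nine nucleotides per protein in each, which is close to saturation. The important difference is that B is twelve times as concentrated, so its complexes meet much more often.

**Question 2. Is her draft correct?**

No. The band in A is what bound DNA should look like under these conditions. NCp7 gathers each open coil into a compact particle, whose easier passage through agarose more than compensates for extra mass and lost charge. In B, particles have probably gone on to fuse. This slower aggregation step is promoted by high concentration, surplus protein, low monovalent salt, absent magnesium, prolonged incubation and linear DNA. Counting only upward shifts discards the individual complexes she wants to show.

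**Question 3. How should she establish the right interpretation?**

She should hold DNA at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, pH 7.4, and include a blank plus one protein per 40, 20, 10, 8 and 5 nucleotides. After 30 minutes at 37 °C, she should separate the samples at 3 V/cm for 17–18 hours on a 25 cm gel of 1% agarose in 0.5× TBE, then stain it and locate any linear contaminant in the blank.

Mobility should peak at around 8–10 nucleotides per protein, with smearing at higher doses. She should label fast bands as compacted, slow bands as probably coated, and smears or well material as aggregated, judging unshifted lanes against the trend. Remaking B at several dilutions with its ratio fixed should trade smear for fast band. Atomic force microscopy would independently show whether A contains separate compact particles.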